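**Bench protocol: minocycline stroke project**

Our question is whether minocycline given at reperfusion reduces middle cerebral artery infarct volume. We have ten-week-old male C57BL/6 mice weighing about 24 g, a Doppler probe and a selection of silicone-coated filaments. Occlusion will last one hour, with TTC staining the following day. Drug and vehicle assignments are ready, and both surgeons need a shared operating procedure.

1. Leave the common carotid unclipped, inserting through the external carotid stump. Around half these mice depend on carotid flow for their posterior cerebral artery. Closure can infarct that territory too, doubling lesions and obscuring drug effects.
2. Tie the pterygopalatine artery until reperfusion, because its collateral flow otherwise weakens ischemia.
3. Choose a 1.5 mm coating, because longer tips can obstruct the posterior artery even with the carotid open.
4. Check pilot brains for hippocampal and thalamic damage. This approach has had mixed results elsewhere, and middle cerebral Doppler cannot exclude posterior ischemia.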